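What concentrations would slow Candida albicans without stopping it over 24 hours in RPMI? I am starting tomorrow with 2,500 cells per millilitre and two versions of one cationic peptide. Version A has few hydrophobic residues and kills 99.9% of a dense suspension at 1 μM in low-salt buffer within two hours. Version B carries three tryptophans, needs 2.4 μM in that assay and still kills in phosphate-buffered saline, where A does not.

Try 0.6 to 1.2 μM for B, which is one quarter to one half of its buffer killing concentration. B tolerates salt, and fewer cells with longer exposure can cancel its remaining penalty, so even 2.4 μM might stop growth. A is salt-sensitive, so try 8 to 15 times its buffer value, or 8 to 15 μM. Raising both tenfold would probably overdose B. These ranges are thinly supported guesses, so run twofold dilutions alongside and keep cultures that grow substantially, but less than controls, with mostly intact membranes.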